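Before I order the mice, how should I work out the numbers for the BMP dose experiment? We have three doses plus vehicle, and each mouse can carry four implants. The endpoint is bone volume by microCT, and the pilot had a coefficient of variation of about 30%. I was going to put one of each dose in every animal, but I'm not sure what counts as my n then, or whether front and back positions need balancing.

Your n is the number of mice, with each serving as its own block. I'd order 16, giving 16 implants per treatment.

- With a 30% CV, that gives roughly 80% power for a 32% difference in one planned comparison at 5% significance, assuming no within-mouse correlation. Positive correlation helps. For three corrected comparisons at a 30% difference, allow about 24.
- Balance positions using Latin squares, randomizing mice in sets of four, because sites can differ in bone formation.
- Analyze log volume with dose and position fixed and mouse random. If vehicle gives zeros, report it separately.

Keep implants well separated to limit BMP spillover. If you're unsure about spillover, add two or three vehicle-only mice.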